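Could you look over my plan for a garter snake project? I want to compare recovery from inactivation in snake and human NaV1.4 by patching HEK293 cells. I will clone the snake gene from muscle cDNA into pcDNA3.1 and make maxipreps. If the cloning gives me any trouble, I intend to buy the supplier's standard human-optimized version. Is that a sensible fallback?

Change the fallback. Two poison frog NaV1.4 genes recombine in *E. coli* in that vector even after standard optimization, yet are stable and functional when recoded to differ maximally from the original DNA. Whether snake genes behave likewise is unsettled, so check yours.

Grow about ten clones normally and in a strain for unstable DNA at 30 °C, beside a stable same-backbone control. Regrow at preparation scale, digest and fully sequence. Use whichever condition preserves the gene. If only your construct fails both, order the same protein with as many bases changed as possible, supplier optimization off, and retest it.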